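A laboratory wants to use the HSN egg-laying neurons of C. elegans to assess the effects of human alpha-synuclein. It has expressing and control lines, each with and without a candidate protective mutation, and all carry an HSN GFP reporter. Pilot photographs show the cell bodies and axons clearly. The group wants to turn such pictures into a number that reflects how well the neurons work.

A fluorescence image combines anatomy with reporter abundance. A mutation can therefore change apparent soma size and brightness without impairing function, as ptl-1 deletion does. A visible axon's route depends less on brightness, and egg laying requires the stretch between soma and vulval muscles, so score that stretch.

Internal larvae may distort it, while excluding bagged mothers removes severe cases. Hence, give all imaging groups FUdR from mid-to-late L4 and image on adult day 3.

Normal axons run ventrally, either directly or after an anterior segment. Extra right-angle turns, atypical diagonal stretches and anterior hooks count as abnormal, giving:

Abnormal fraction = abnormal axons / scored axons.

Compare lines by chi-squared test. Either faulty guidance or adult change could produce these shapes, so check L4 and day 1 animals before dismissing them as developmental.

Blebbing, beading and loss appear inconsistently and need a separate, blind tally. Because dim cells can seem absent, confirm loss without GFP.

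This reasoning rests on limited APOE4 evidence. For alpha-synuclein, trust either readout only if it ranks the lines as bagging does in unsterilized siblings.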